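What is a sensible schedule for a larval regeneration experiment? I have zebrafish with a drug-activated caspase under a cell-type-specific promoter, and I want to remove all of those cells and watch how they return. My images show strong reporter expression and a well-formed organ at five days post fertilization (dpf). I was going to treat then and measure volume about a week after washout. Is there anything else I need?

Find out when the tissue stops dividing rapidly, and treat after that. Strong fluorescence does not tell you that every cell is vulnerable yet.

With ela3l-driven caspase-8 in acinar cells, expect dosing at 5–7 dpf to leave a few percent that regrow early. Using 5 µM AP20187 at 7–9 dpf removes virtually everything, and recovery follows a lag of about four days, apparently from ela3l-negative progenitors. Your single late measurement would miss this distinction.

The principle still needs testing in other tissues, so check yours. Give untreated fish 48-hour EdU pulses at increasing ages, identify the decline, and ablate pilot groups on both sides of it. Sample every two days from washout to day 8, with 48 hours of EdU beforehand. Express volume as treated divided by same-age control, and read completeness at days 2–4, after clearance. Back this up with nuclear reporter counts and marker qPCR.

If many reporter-positive cells take up EdU by day 4, try older larvae. Adding drug will not kill cells that are not expressing the construct.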